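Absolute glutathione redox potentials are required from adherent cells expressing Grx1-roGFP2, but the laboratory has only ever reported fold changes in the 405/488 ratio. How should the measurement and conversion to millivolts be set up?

Calibrate each experiment with fully reduced and oxidised endpoints, ideally in the same cells.

- Image at 37 °C with 405 and 488 nm excitation and 500 to 550 nm emission, keeping settings fixed and subtracting background.
- Record the baseline ratio R, then plateaus in 0.5 to 1 mM diamide (Rox) and, after washing, 10 mM DTT (Rred). Use parallel wells if cells detach.
- Calculate the oxidised fraction as OxD = (R - Rred)/[F(Rox - R) + (R - Rred)], where F is oxidised divided by reduced 488 intensity.
- Convert using E = E0 + 30.8 log10[OxD/(1 - OxD)] mV. Fusing Grx1 can lower the midpoint from free roGFP2's conventional -280 mV. The exact shift is uncertain, so ideally titrate your purified construct. Otherwise use -290 mV at pH 7.0, or about -302 mV at pH 7.2. State the E0 and pH used.

Resting cytosol is typically -300 to -320 mV with the conventional midpoint, or 10 mV lower with this one. Below about 10% oxidation, report a limit, because noise dominates.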